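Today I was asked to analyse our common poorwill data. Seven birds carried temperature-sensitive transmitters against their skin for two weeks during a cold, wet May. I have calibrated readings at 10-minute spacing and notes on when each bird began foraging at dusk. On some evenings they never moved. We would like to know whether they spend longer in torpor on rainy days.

My first need is a believable warm reference for each bird. Those motionless evenings could mean days of torpor, which could put the commonest reading in the cold range. Nor can I assume that skin reads warm just before a dusk flight. Either reference could drag my cutoff down and make torpid hours look normal.

An upper percentile finds warmth whenever it happened. I will pool each bird's valid fortnight of data, since a rainy day alone might contain none, then take the 80th percentile and subtract 3°C. If the percentile were 38°C, I would count every run of two or more readings below 35°C toward that day's total.

Then I must look at the plots. The percentile should sit in clearly warm stretches, and these must fill more than about a fifth of the record. Otherwise I can report only minimum durations. With no warm readings, no percentile will help.

This rule comes from bats and is unvalidated even there. I will vary the percentile and margin to see whether any rain effect holds. A firmer cutoff would require simultaneous core temperature or metabolic measurements.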